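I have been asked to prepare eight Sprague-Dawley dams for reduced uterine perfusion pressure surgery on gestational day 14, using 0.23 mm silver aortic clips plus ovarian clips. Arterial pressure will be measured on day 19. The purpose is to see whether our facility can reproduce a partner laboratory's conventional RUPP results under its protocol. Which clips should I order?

This gap takes away about 85% of downstream aortic flow on placement. That would spoil a design that counted on a 35–40% drop or on normally perfused hind legs, and I would then need a calibrated wider gap or clips on only the uterine and ovarian arteries.

But my job is replication. Whatever makes the fall so deep belongs to the procedure I am copying, and another gap would give me a different model to compare. I will order the 0.23 mm clips, operate as written and describe the initial restriction as severe.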